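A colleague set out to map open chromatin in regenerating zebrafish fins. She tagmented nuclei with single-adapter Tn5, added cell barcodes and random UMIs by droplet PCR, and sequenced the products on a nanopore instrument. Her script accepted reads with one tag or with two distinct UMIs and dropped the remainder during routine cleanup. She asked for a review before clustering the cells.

These libraries arise from strands whose two adapters can pair with each other. An untagged 3′ end probably folds back and copies the strand's own barcode and UMI, without duplicating the insert. Most dual-barcode reads should therefore have the same UMI twice, and her cleanup removes normal products that may make up half the usable library.

She should restore them and keep all three read classes. After reverse-complementing one tag, she should reconcile the barcodes and set aside unresolved conflicts. UMI pairs should be classified by edit distance, with a cutoff between the near-zero and broad peaks that few within-cell shuffled pairs meet. Only matched pairs should correct each other's errors. Duplicates should be collapsed by cell and insertion coordinates, because matching ends do not guarantee one UMI per fragment.

A match rate near four in five is a provisional guide, based only on mammalian cells on one platform. The effect should carry over to fish because it depends on adapter design, but she should measure it and verify that restored reads align once and carry diverse UMIs.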